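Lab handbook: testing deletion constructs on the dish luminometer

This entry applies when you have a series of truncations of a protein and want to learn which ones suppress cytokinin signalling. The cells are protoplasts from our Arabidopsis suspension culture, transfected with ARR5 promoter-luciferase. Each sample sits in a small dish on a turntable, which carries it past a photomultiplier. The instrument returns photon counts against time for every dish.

1. Book the instrument to start six hours after transfection. The customary overnight rest raises basal light and hides most of the induction, presumably because luciferase builds up. Longer equilibration with luciferin is no remedy.

2. Put ARR2 in the test mixtures. Endogenous B-type regulators appear limiting, so the reporter alone gives too small a rise for measuring suppression. For about 200,000 protoplasts, use 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg truncation construct, with total DNA equalised.

3. Pilot the conditions. Try starts between six and eight hours and 0.5–2 µg ARR2, and choose the largest hormone response relative to scatter. The timings come from a single dark-grown culture and may differ in yours.

4. Prepare four to six transfections per condition. Include reporter alone, ARR2 alone and each truncation without ARR2 to separate their effects. ARR2 plus ARR22 should show inhibition, whereas ARR2 plus non-phosphorylatable ARR22 should not.

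5. At hour six, divide each transfection between two dishes so that it has its own mock. Add D-luciferin to 200 µM and count every five minutes at about 25 °C.

6. At hour seven, add trans-zeatin to 1 µM or mock, then record until hour seventeen.

7. Report the pretreatment area under the curve (AUC) as basal activity. From post-treatment counts, calculate S = AUC(zeatin) − AUC(mock), then inhibition = 1 − S(ARR2 plus truncation)/S(ARR2). Raw totals include hormone-independent light and understate effects.

8. Confirm that each truncation is expressed, since a missing protein looks inactive. Normalise to co-transfected GFP if transfection varies.

9. Titrate ARR22 to check that partial inhibition is visible. The assay is mainly established for strong inhibitors, and excess ARR2 might conceal weak ones.

10. Retest hits with constitutively active ARR2 D80E, which should escape inhibitors of the upstream phosphorelay.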